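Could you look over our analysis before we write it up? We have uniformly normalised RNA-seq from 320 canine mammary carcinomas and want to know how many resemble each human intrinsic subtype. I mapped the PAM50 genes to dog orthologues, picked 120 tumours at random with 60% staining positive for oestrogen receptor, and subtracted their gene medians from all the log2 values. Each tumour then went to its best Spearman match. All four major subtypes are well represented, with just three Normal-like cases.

Treat those assignments as a first pass. Another 120 dogs would give slightly different medians, enough to relabel tumours that fit two centroids almost equally. Matching receptor status does not remove that sampling noise.

I would plan the remaining work as follows.

1. Group all 320 tumours by their current label and calculate each gene's mean uncentred log2 expression in each group.
2. Leave out the tiny Normal-like group, add the other four means and divide by four. This is the crucial step, because it draws on nearly the whole collection while keeping the commonest subtype from dominating.
3. Subtract the result from the original log2 values and redo the Spearman assignments.
4. Run both passes from about ten different random subsets. Compare pairwise agreement before and after recentring, and flag dogs whose labels still move.

In human RNA-seq, expect disagreement between runs to shrink from roughly 5% to 1%. That benefit is not established for dogs, so rely on your own check. Even perfectly steady labels would not prove that human categories describe canine biology.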